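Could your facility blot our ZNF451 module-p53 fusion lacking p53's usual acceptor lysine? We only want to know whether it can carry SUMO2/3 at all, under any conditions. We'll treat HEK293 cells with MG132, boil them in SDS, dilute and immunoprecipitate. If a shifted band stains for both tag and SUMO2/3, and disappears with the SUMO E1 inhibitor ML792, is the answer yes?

The usual objection is a modified partner coming down with the fusion, but boiling in SDS separates those. We also noticed a treatment that increases competing claims on one pool, which can shrink any single user's share. MG132 can diminish this module's modification, probably by using up free SUMO2/3. Results vary by lab, so anyone seeking maximum signal should omit it and check its effect separately.

Your question, however, is yes or no. A shortage could dim a real band, but couldn't create one. Nor are you crediting the module, which would require a control with both SUMO-interacting motifs mutated, since single mutants can stay active. That band would mean yes, so send the MG132-treated samples as planned.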